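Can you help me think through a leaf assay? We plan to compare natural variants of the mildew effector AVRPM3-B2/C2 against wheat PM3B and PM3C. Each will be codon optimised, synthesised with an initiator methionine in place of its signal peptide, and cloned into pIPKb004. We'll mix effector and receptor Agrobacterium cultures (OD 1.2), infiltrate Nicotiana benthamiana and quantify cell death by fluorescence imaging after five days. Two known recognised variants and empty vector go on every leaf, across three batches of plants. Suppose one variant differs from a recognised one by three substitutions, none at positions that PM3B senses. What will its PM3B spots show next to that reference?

The cell death you measure depends both on whether PM3B can recognise the variant and on whether enough folded protein accumulates. If the three substitutions really leave the sensed positions intact, the main remaining route to a different result is abundance. A change elsewhere in a small effector can destabilise it, and your recognised controls would not reveal that, because they only show that the leaf and receptor are working.

For that to change the answer, the variant would have to fall far enough below the reference to limit the response over five days. Losing a conserved cysteine or putting a charge into the core could do it, but nothing you describe points to such a change. These are natural variants, which are more likely than random mutants to retain their fold, and they share a strong expression vector, codon optimisation and the same start design. A modest drop in protein could weaken or delay the response, particularly if the reference is itself a weak elicitor, but complete loss is the less likely outcome. It is worth checking where the substitutions lie, since any within the removed signal peptide won't be in your construct at all.

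I would expect the variant's PM3B spots to show clear cell death, with a fluorescence signal broadly similar to the recognised reference on the same leaf and well separated from empty vector. That prediction doesn't automatically extend to PM3C. If the spots are unexpectedly weak or blank, compare identically tagged versions of the variant and reference by western at about two days, without the receptor, before calling it escape from recognition.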